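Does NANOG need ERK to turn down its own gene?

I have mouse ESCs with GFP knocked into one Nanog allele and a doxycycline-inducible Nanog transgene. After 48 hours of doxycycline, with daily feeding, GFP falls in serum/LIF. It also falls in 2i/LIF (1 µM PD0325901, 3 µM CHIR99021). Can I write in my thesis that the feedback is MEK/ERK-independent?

Best answer: Not yet, because 2i doesn't keep ERK off. With CHIR present, phosphorylated ERK (pERK) returns from about 8 hours after feeding, even without NANOG induction.

Adapt cells for two passages to serum/LIF with 1 µM PD0325901 alone, then repeat with and without doxycycline. This keeps pERK suppressed, and you should expect autorepression to vanish. If it does despite good induction, infer dependence.

Results differ between labs, so blot pERK and total ERK in both inhibitor media at 1, 4, 8, 12, 16 and 24 hours after each feed.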